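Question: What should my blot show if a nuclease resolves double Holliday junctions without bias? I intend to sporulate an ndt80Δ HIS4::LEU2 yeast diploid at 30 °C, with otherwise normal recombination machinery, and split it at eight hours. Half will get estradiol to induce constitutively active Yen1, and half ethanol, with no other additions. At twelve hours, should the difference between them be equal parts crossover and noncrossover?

Best answer: That prediction treats the substrate as a fixed stock, but yours is being replenished. When material keeps flowing toward a product, an added enzyme may divert some of it. The difference between treated and untreated samples is then what the enzyme made minus what it prevented.

Here, double-strand breaks continue throughout the arrest, so the ethanol flask keeps gaining noncrossovers. In the other flask, Yen1 probably cuts some of the early intermediates that would have supplied them. Expect your difference to be almost entirely crossovers, which invites the mistaken conclusion that Yen1 is biased.

To see roughly 1:1, let the junctions accumulate and then turn off breakage before Yen1 appears. Use a REC104-FRB anchor-away strain, in which rapamycin removes a protein needed for breaks from the nucleus. Give 1 µg/mL at around seven hours, once 80–85% of cells have fully synapsed. Establish with rapamycin alone that junctions and both products stop rising, allowing about an hour. Then take a baseline sample, induce with 4 µM β-estradiol, and compare each product's gain over that baseline.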